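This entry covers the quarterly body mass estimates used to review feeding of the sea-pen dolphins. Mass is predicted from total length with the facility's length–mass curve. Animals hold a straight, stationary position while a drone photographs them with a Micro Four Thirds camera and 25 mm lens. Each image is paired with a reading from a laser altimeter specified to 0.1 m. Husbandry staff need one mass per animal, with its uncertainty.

1. Begin at 45 m. Tilt and false readings over water can produce 0.3–0.4 m of effective height error, which means about 2% in length at 16 m. Mass scales roughly with length cubed, so this becomes about 6%. Flying at 40–50 m should cut that scatter to a half or a third without much changing the mean.

2. Calibrate the lens, smooth altimeter spikes and correct for tilt if the laser is fixed to the airframe. These errors all enter length, which is pixel count × pixel pitch × height / focal length.

3. Make separate hovers over a measured float at several heights, because the expected gain rests on few animals. Find the pixel marking error k by repeated marking.

4. Fit relative spread with CV² = (s/H)² + (kpH/(fL))² + c², using height H, pixel pitch p, focal length f and length L in metres. This estimates actual height error s and residual variation c.

5. Adopt H = √(Lfs/(kp)) within permitted, tested limits, since it balances height and marking errors. Confirm bias, spread and landmark visibility on new flights.

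6. Triple the length CV and combine it in quadrature with the curve's relative prediction error, since equally long animals differ in mass.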